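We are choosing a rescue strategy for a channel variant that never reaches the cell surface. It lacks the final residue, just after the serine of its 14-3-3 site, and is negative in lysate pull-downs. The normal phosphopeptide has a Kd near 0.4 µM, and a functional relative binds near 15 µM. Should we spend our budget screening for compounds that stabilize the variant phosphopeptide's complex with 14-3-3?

First find out whether affinity is what needs rescuing. This deletion can also reduce phosphorylation, which your pull-down cannot distinguish from weak binding.

Expect roughly 3 to 25 times the parent's Kd, or about 1 to 10 µM, already tighter than the functional relative. That range has limited support, so titrate the synthetic phosphopeptide. Then measure the channel's phosphorylated fraction on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls.

If binding holds up but phosphate is scarce, prioritize restoring phosphorylation. A screen using fully phosphorylated peptide would overlook that defect.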